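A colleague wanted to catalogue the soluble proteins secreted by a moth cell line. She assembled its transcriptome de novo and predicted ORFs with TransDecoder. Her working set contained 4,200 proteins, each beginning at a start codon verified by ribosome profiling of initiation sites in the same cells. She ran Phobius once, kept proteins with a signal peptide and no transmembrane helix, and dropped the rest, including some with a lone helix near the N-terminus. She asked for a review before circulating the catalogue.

Filtering on a single Phobius run can undercount secreted proteins when their starts are only predictions. TransDecoder sometimes chooses a methionine too far upstream or translates from the edge of a transcript. The surplus residues move a real signal peptide inward, and Phobius may report its hydrophobic core as a transmembrane helix. In that situation, one trims to the closest methionine upstream of the helix and repeats the prediction before rejecting the protein.

Here, however, every protein begins at an experimentally verified initiation site. That is much stronger evidence than a "complete" label from TransDecoder, which only means that the ORF has a possible start codon and a stop codon. Phobius has already seen the true N-termini, so her single run is appropriate. The work should go ahead in the ordinary way.

1. Use the 4,200 sequences with their starts unchanged.
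2. Take the signal peptide and helix calls from the existing Phobius output.
3. Retain the proteins that have a predicted signal peptide.
4. Remove any of those that also have a transmembrane helix, since the catalogue is meant to contain soluble proteins.
5. Leave out proteins with an early helix and no signal peptide, treating them as probable membrane proteins.
6. Report the list with the software versions and a description of how the starts were established.

Shortening the proteins in step 5 would make the catalogue less reliable. It would delete residues that the cells really translate, and it could make a true membrane anchor look like a cleavable signal.

Her report should state that the catalogue covers only the working set and predicts secretion through a signal peptide. Proteins absent from the assembly, or exported without a signal peptide, will not appear. With that scope stated, it is ready to circulate.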